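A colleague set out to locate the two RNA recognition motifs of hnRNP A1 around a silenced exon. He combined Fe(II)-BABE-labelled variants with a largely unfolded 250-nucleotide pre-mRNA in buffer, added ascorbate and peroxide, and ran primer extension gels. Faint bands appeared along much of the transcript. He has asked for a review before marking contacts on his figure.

Repeat the experiment in 9% nuclear extract, with about ten times as much conjugate as RNA. Uncoated pre-mRNA gives hnRNP A1 many incidental places to bind and cut. Although extract absorbs some radicals, its proteins probably mask those places, so preferred contacts can stand out better.

1. Warm the RNA briefly to 95°C, snap cool it, and use 0.1 µM in 20 mM HEPES-KOH at pH 7.4, 100 mM KCl and 2.5 mM MgCl₂.
2. Supplement with 9% (v/v) splicing-competent nuclear extract, 1 mM ATP and 20 mm creatine phosphate. Avoid reticulocyte lysate, whose catalase removes peroxide.
3. Prepare reactions of about 33 µL with conjugate at 0.9 and 1.2 µM. Match them with controls containing extract and mock-conjugated cysteine-free protein.
4. Allow 30–45 minutes at 30°C for binding, followed by 5–10 minutes on ice.
5. Bring fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, and leave on ice for 10 minutes.
6. Quench with an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Recover the RNA and perform primer extension.
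7. Scale lanes using invariant background bands, then divide each band by its control counterpart. Mark ratios of at least 2 as strong. Ratios of 1.2–2 are weak and variable, so replicate them.

These amounts are starting points supported by limited, qualitative evidence. He should vary the conjugate dose with and without extract and adopt the condition with the highest reproducible ratios. If strong cuts remain scarce, multiple copies of A1 may be binding in alternative registers, and a substrate with fewer sites would be preferable.

Finally, he should verify that the variants still silence the exon and that cuts vanish when the probed binding surface or its RNA site is mutated. Even a strong contact may be dispensable for silencing.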